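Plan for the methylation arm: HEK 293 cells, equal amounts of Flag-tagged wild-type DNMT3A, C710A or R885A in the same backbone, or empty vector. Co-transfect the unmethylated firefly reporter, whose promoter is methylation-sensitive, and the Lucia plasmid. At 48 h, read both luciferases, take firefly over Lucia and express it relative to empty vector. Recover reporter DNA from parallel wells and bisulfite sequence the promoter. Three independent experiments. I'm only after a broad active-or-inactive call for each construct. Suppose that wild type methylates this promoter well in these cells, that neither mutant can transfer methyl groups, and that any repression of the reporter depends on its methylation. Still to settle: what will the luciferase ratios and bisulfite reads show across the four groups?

Firefly light reports expression from the test promoter, Lucia corrects for transfection and cell number, and bisulfite reads report methylated cytosines directly. If a construct had no activity, only endogenous enzymes could methylate the reporter. HEK 293 cells contain these, and an inactive DNMT3A could conceivably recruit them, but they add little methylation to transient plasmids within 48 h. Recruitment would have to approach the effect of overexpressed active enzyme to reverse a call, which is unlikely.

Unequal expression or altered proliferation could also shift the signals. However, no amount of inactive protein transfers methyl groups, methylation-independent repression is excluded by the premise, and growth effects largely cancel in the ratio. These differences could affect a fine ranking but hardly a broad classification.

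Wild type might also methylate the Lucia plasmid and hide some repression. Cancelling it would require the normaliser to be about as sensitive as the deliberately sensitive reporter. Nothing given suggests that, and raw Lucia values and the bisulfite reads would reveal it.

Wild type should therefore give a firefly-to-Lucia ratio clearly below the empty-vector value of 1, with substantial promoter CpG methylation. Some reads will remain unmethylated because not all recovered plasmid reached a nucleus. C710A and R885A should both give ratios near 1 and background methylation resembling empty vector. The calls will be active for wild type and inactive for both mutants.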